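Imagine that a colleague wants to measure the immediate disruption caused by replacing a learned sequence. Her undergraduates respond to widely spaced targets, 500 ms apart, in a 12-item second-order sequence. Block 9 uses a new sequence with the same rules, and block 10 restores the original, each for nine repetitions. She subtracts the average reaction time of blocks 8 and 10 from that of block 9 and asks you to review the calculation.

Anticipatory gaze can start shifting towards a replacement sequence within about two or three repetitions, and back again equally fast. Her contrast may therefore understate the immediate disruption, by an amount that isn't established. She should keep it and plot median correct reaction time per repetition across blocks 8 to 10. If block 9 or 10 starts meaningfully slower, allowing for drift in block 8, she can try scoring those early trials separately, although this is unvalidated. For initial cost, she should subtract block 8's first two repetitions from block 9's first two, and report both scores.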